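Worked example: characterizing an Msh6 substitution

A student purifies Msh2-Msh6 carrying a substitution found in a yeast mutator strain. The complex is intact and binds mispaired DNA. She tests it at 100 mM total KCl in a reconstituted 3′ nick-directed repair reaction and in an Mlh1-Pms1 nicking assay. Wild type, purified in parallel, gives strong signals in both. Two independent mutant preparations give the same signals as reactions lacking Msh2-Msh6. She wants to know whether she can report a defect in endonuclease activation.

A single buffer is misleading chiefly when a mutant passes. At 100 mM KCl, an impaired protein can perform like wild type, so a claim of proficiency requires comparison at a higher concentration as well. This mutant, however, already fails both assays at 100 mM, in agreement with its behavior in cells. No defect is being concealed, and the ordinary analysis in one buffer is sufficient.

1. Confirm that the tubes are comparable. Use equal amounts of mutant and wild-type protein, and make up any difference in volume with storage buffer.

2. Check that repair requires Mlh1-Pms1. Begin near 0.2 nM Exo1 with 5 nM DNA, and adjust until little product forms without the endonuclease. Too much Exo1 can bypass it by excising the long way around the circle.

3. Incubate the DNA with Msh2-Msh6, Mlh1-Pms1, PCNA and RFC for ten minutes at 30 °C in the presence of ATP, 4–5 mM magnesium and 0.5 mM manganese. Add the remaining proteins and allow two hours for repair.

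4. Measure incision in separate thirty-minute reactions without Exo1, RPA or polymerase. Resolve the DNA on a denaturing gel and probe the strand that carried the original nick.

5. Collect at least three independent experiments. For each assay, calculate relative activity as (mutant − background)/(wild type − background), taking the reaction without Msh2-Msh6 as background.

6. Report the mean and spread together with the reaction conditions, including the KCl concentration.

The student can conclude that the mutant supports neither detectable endonuclease activation nor repair under these conditions. Agreement between independent preparations, together with retained mispair binding, makes a spoiled sample unlikely. The assays do not identify which step before incision has failed, since either faulty recruitment of Mlh1-Pms1 or a later fault could give this result. That question calls for separate experiments and need not delay her report.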